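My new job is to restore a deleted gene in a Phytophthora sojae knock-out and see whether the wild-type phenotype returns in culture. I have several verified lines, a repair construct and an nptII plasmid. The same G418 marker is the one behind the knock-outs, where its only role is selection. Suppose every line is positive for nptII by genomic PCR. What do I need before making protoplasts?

A genomic band arises whenever the stretch between my primers is present, working or not. These knock-outs often lose resistance off the drug and keep the band. With resistance and transcript both gone, a line can be selected again with fresh nptII, while a weakly resistant one gives numerous false positives.

Why would resistance disappear? Silencing is likely, though the line might have lost its functional copies and retained a fragment. I would choose the same recipient either way.

So I'll subculture the lines drug-free, test them on 50 μg/ml G418 beside wild type and a resistant line, and drop any that grow at all. Then I'll require no detectable nptII by RT-PCR, with actin and the resistant line as controls.

The established case is an Avr1b-1 knock-out of P7063. To check mine, I'll plate no-plasmid protoplasts from the same batch on G418, looking for colonies only with plasmid. I'm going ahead with fresh nptII in a qualifying line, followed by purification, genotyping and an expression check.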